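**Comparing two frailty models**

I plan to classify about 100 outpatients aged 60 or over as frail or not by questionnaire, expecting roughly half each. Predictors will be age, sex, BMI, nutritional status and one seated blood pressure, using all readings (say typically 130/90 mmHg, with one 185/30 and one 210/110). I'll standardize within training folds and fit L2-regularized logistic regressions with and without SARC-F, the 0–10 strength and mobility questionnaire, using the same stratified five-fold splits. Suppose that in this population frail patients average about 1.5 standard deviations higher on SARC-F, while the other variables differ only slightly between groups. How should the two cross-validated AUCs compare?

Let's start with what SARC-F can do alone. If we treat the groups as roughly normal with similar spread, a separation of 1.5 standard deviations gives an AUC equal to the normal cumulative probability at 1.5 divided by √2, or about 0.86. The score is discrete and probably skewed, so that is approximate. The other variables barely separate the groups, and estimating their coefficients from 80 training patients adds a little noise.

Now we might worry that the two extreme blood pressures will pull the fits around. They could sit roughly four or five standard deviations out, and standardizing doesn't remove that leverage. To change our answer, though, they would have to erase an AUC gap of about 0.25. Blood pressure carries little signal, the other 98 patients anchor its coefficients, and the L2 penalty limits their size. Even if both patients were ranked as badly as possible, each accounts for only about 2% of the frail versus non-frail pairs, so the direct loss would be about 0.04 at most, and probably much less. Both models also see the same readings in the same folds. We should check 185/30 for a recording error, but neither reading threatens the comparison.

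We should also ask whether SARC-F overlaps with the frailty questionnaire, since both may cover strength and walking. That could explain some of the separation, but it doesn't alter the prediction. It means we are measuring agreement with questionnaire-defined frailty.

So we expect the model with SARC-F to win clearly, with a cross-validated AUC of roughly 0.80 to 0.87, against roughly 0.50 to 0.65 without it. Individual folds of 20 patients will bounce around, but the average advantage should be about 0.2 to 0.3, with the extreme readings left in.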